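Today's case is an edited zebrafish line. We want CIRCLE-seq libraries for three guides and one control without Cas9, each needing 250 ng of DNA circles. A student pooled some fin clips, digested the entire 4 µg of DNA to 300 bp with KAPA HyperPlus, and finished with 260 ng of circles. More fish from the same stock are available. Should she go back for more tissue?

Yes, she should collect more tissue and prepare it exactly as before. Let us work out how much. Her recovery is 260 ng divided by 4,000 ng, or 6.5%. Four reactions take 1,000 ng of circles, so she is 740 ng short. Dividing 740 by 0.065 gives about 11.4 µg of additional DNA, and she should allow a little extra for variation between preparations.

When would I hesitate to send someone back to the tanks? I would hesitate if they had sonicated the DNA and recovered very little. Sonication can give poor circle yields, possibly because it leaves ends that resist ligation, and changing to enzymatic fragmentation may then make the existing sample sufficient.

But look at how she broke up her DNA. HyperPlus is already enzymatic, and several percent is a good recovery for this assay, whose standard protocol assumes about 1%. She simply started with enough DNA for one reaction and wants to run four. She can keep the circles she has, clip more fins and make the rest.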